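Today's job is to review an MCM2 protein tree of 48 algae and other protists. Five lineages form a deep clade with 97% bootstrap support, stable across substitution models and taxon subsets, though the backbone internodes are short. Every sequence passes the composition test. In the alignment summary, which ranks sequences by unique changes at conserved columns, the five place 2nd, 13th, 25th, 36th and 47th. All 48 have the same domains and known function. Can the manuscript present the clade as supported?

With short internodes, I'd worry if the members were all the least diverged sequences. Faster lineages can attract one another and leave the slow ones sharing little more than ancestral residues, and that leftover group can earn high support. I'd also worry if the members were all the fastest in their neighborhood.

Neither description fits here. The counts come straight from the alignment, and the five run from almost the top of the ranking to almost the bottom, with plenty of nonmembers between them. Sorting these proteins by divergence would scatter the clade. Nor does any known functional difference single its members out. I see no reason to spend time on successive rounds of pruning and reranking.

The ordinary reading therefore applies, and the usual composition, model and sampling checks are already done. I'll tell the authors to present the clade as well supported by MCM2, giving the bootstrap value and those checks. Like any deep relationship from one protein, it stays provisional until other genes or shared indels corroborate it.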